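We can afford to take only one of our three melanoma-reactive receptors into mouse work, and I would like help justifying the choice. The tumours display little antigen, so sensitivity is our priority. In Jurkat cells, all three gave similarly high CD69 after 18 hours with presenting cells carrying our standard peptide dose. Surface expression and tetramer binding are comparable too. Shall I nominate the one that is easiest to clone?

Hold the nomination until you have repeated the assay with a 4-hour coculture. Your result shows that all three recognise the peptide. By 18 hours, however, a strong receptor may have long since driven CD69 to its maximum while a weak one has closed the distance. You could be choosing a candidate that needs around ten times more antigen.

Titrate the peptide, using 100,000 Jurkat cells and 50,000 presenting cells per well in triplicate. Harvest everything at 4 hours, including vehicle, receptor-negative and plate-bound anti-CD3 controls. Record CD69 brightness and percentage positive on live Jurkat cells. Provided the anti-CD3 responses agree, favour the receptor that reaches a given response with the least peptide. Divide each rival's required dose by that dose to state its disadvantage.

The best harvest time is not firmly known, so use a 2, 4, 6 and 20-hour pilot to confirm that your best responder is detectable and still gaining. Let convenience decide only if the tie survives earlier sampling or a CD3ζ phosphorylation assay.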